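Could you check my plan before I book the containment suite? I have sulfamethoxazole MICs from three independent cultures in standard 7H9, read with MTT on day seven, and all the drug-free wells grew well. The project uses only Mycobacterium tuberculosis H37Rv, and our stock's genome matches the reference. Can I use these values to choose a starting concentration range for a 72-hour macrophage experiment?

The usual choice is to bracket the broth MIC, and that is right here. Standard broth misleads when MetH is defective, as in CDC1551: host vitamin B12 can repress the remaining methionine synthase, MetE, trapping folate and increasing sulfonamide potency. Such strains need comparison with and without B12 and with B12 plus methionine. Your H37Rv has intact MetH and keeps recycling folate when B12 is present.

Go ahead with concentrations below, at and above your MIC. Check macrophage viability, and compare colony counts from treated and untreated wells at 0 and 72 hours.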